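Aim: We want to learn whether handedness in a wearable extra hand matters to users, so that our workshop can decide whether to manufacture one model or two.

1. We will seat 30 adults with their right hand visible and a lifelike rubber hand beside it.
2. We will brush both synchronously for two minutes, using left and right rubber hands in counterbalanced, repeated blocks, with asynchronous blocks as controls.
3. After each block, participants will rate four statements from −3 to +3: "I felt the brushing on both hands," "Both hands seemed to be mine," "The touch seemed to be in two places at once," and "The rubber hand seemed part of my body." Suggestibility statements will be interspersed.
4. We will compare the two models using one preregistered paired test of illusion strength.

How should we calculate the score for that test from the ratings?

The four statements seem to me to ask about two different experiences. Feeling brushing on both hands and feeling touch in two places concern where a sensation is located. Feeling that both hands are mine and that the rubber hand is part of my body concern ownership. The obvious score averages all four, which is sensible only if handedness affects those experiences in much the same way.

I doubt that can be assumed. Synchronous brushing gives the same timing match with either model, so someone could report touch in two places even while the left rubber hand looks anatomically wrong and feels foreign. Ownership should depend more on whether the shape fits the body. If the touch ratings stay similar while ownership differs by one point, the overall average shows only half a point. Extra items might reduce noise, but I would not count on that repaying the dilution. The workshop could then settle on one model because half the score was insensitive to its question.

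Other worries look smaller. Counterbalancing handles order, and pairing removes stable differences in how people use the scale. A general tendency to agree should largely cancel when asynchronous ratings are subtracted, so I see no reason to subtract the suggestibility items as well. The statement about the rubber hand being part of the body could, alone, reflect replacement of the real hand, but its companion asks explicitly about owning both. Together they are a reasonable measure of accepting an extra hand.

I am fairly confident that ownership is the more relevant outcome here, though less sure how far it will separate from touch. I would preregister the mean of "Both hands seemed to be mine" and "The rubber hand seemed part of my body." For each participant and model, average that score across repeated blocks and subtract the asynchronous mean from the synchronous mean, then run the paired test on the resulting right and left scores. Report the two touch items separately as description. Choose a single model on this evidence only if the confidence interval excludes a difference the workshop would care about, since a nonsignificant result from thirty people could still conceal one.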